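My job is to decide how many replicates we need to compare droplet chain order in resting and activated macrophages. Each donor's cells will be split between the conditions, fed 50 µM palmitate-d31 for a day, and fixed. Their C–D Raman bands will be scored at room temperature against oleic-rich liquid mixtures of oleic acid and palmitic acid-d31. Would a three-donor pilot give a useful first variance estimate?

Baseline differences between donors would worry most people, but splitting each donor's cells allows paired comparisons.

What bothers me is estimating variance through standards that all share one physical state. Samples outside that state get pushed to the boundary of the fit, where they look both alike and reassuringly precise.

My standards are all fluid, and the droplets may be ordered. If so, I'd overstate disorder, underestimate scatter and perhaps miss an effect of activation, however many donors we recruited. I can only suspect this in macrophages.

In fixed HeLa cells, though, palmitate-loaded droplets do give an ordered band that these acids fail to match even in other proportions, probably because they mix poorly. Phospholipid mixtures of DPPC-d62 and DOPC cover nearly all of that cell's range, with loaded droplets at the pure DPPC-d62 end. So I'll first dry spots at DOPC/DPPC-d62 ratios of 0–8, verify their uniformity, and overlay pilot spectra from both conditions. I'll flag droplets peaking below pure DPPC-d62 as out of range, and calculate donor numbers only once the residuals show that the series fits.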